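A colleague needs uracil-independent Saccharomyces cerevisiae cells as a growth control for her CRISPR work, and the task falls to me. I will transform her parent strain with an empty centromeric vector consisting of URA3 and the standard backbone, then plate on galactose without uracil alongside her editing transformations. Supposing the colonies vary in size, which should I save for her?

Colonies appear on this medium when cells acquire a working URA3. That can mislead in editing experiments where SpCas9 and its guide have separate GAL1 promoters, because recombination between them removes Cas9, keeps the marker and gives large, mostly unedited colonies. My vector is empty, though. It has no nuclease to lose, and there is no edit to recover. Growth without uracil is the very property she wants. I will take a few large, well-separated colonies, restreak them on selective medium and save them as usual.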